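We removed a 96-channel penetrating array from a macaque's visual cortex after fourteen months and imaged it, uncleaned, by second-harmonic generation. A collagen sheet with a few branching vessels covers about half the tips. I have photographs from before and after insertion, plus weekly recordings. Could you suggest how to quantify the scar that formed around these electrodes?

Match those vessels to your pre-insertion photograph before calling anything scar. Normal pia also gives a collagen signal, and it can pull away during removal and cover tips that had been in cortex. Masking vessels would still leave that membrane in your score.

Trace the vessels in the view facing the tips and mirror the tracing. Use the post-insertion photograph to place the electrode grid on the earlier one, then overlay the traces. Matching paths indicate original pia. Evidence for this test is thin, so confirm that shifted and rotated overlays fit worse.

Next, inspect recordings from the matched electrodes. Large spikes support penetration, with pia displaced at removal. Include the final weeks, because meningeal growth can slowly lift an array. Poor recordings cannot separate displacement from failed penetration.

Label each covered electrode pial, probably fibrotic, or unresolved. Cellular collagen running from the base along the shanks without clear vessels suggests fibrosis, which can coexist with pia. Exclude pial tissue, and calculate your scar score with and without the unresolved electrodes.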